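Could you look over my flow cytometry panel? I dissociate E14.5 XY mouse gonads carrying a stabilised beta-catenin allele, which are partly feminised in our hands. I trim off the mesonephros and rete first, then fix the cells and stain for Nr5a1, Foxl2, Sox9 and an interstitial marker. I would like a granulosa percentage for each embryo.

Add Pax8. Your Foxl2-positive, Sox9-negative gate may contain feminised supporting-like cells, which can expand during sex reversal and appear to spread beyond the rete you trimmed. Gate against negative-control background, because those richest in Foxl2 have the weakest Pax8. Report your percentage with and without Pax8-positive cells, calling the remainder candidate granulosa cells. This panel is unvalidated, the expansion is known from a different mutant, and no known marker separates the types cleanly. Keep the figures provisional until you have clustered single-cell transcriptomes from individual gonads with stage- and strain-matched XX and XY controls.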